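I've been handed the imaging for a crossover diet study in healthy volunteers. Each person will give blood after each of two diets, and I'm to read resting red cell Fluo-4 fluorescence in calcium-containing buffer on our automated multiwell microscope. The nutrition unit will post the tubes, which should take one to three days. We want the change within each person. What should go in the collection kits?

I'll specify citrate-phosphate-dextrose-adenine tubes, 4°C packaging and imaging within 72 hours. Under the microscope, healthy cells read brighter within three days in room-temperature heparin or EDTA, though calcium's share versus the dye's is unresolved. That comes from simulated transport, but I should expect it here, where unequal delays could mimic a diet effect.

Findings vary by lab, so I'll put stored and fresh blood from the same volunteers on one plate. If hemolysis stays near fresh levels and the signal gap, including scatter, is small beside our target effect, I'll send the kits.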